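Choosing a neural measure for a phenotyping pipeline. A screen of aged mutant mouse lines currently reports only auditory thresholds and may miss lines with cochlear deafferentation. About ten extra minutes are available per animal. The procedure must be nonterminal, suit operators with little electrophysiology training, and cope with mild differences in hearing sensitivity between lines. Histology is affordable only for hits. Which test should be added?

Add an envelope following response (EFR) to a rectangular amplitude modulated tone at about 1 kHz modulation. That rate emphasizes the auditory nerve, the sharp onsets make it fairly tolerant of mild outer hair cell loss, and scoring is automatic, with no peaks to pick.

1. Record straight after thresholds, using the same electrodes and anesthetic, with the mouse at 37°C.
2. Start with 16 and 32 kHz carriers at 70 to 80 dB SPL, 100% depth and a 25% duty cycle. Lower the upper carrier if your background loses high frequency hearing early, as C57BL/6 does.
3. Collect two runs of about a minute per carrier, alternating polarity.
4. Sum the response at the first four or five harmonics, and have the script reject noisy runs.
5. Flag lines with small responses for their thresholds, relative to controls matched for age, sex and background. Confirm hits with CtBP2 and GluA2 staining.

If someone can check the peaks, ABR wave 1 amplitude at 60 dB SPL can serve about as well, and your threshold runs may already contain it. It tends to track broad synapse loss better than amplitude at 80 dB or growth slope, but confirm it is measurable in your least sensitive lines. Include 80 dB if you expect narrow lesions. Neither test isolates deafferentation in lines with large threshold shifts.

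Before launch, record from a freshly euthanized mouse to check for electrical pickup, which can look just like a good EFR.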